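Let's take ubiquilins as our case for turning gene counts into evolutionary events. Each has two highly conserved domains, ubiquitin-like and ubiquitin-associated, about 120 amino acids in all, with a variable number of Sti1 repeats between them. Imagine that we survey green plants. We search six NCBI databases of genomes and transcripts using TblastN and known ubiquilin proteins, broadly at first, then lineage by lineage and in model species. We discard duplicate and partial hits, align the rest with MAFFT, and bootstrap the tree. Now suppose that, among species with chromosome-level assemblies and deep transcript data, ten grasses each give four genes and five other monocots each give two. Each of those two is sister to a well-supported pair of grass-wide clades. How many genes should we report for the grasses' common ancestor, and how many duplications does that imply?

One concern is whether the counts reflect the genes present. A ubiquilin that was silent when the tissue was harvested leaves no transcript, and a weakly expressed one might be discarded as a partial hit. Its genomic copy remains detectable by TblastN, however, so the same genes would have to be missed across five chromosome-level assemblies to create this contrast. That is unlikely. Likewise, alleles or splice variants would cluster within species instead of forming four grass-wide clades.

The short conserved domains and variable Sti1 repeats could also weaken the tree. Here, though, the relevant clades are well supported and agree with the copy numbers in ten species, a pattern that alignment noise would hardly produce twice over.

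You should report four genes in the common ancestor of the sampled grasses. They arose from two ancestral genes through two duplications, one in each lineage, after the split from the other sampled monocots and before those grasses diversified. The duplication that produced the original pair is older and should be counted separately. The two later duplications could reflect a single whole-genome duplication, which you could check by looking for conserved gene order around each pair.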